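Imaging fluorescent cargo in yeast is meant to reveal whether a mutation harms import into peroxisomes. From my reading, it can miss real harm, because cells have far more of the carrier Pex7 than they need. Cut the carrier about tenfold and wild type copes while a hidden defect emerges. So successful delivery needn't mean intact machinery.

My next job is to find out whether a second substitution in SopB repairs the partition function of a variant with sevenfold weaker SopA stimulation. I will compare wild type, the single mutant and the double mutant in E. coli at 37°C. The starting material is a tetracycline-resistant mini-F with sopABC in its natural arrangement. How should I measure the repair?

I too would be judging machinery by delivery, and if partial function already earns full marks, repair earns nothing extra. Inherited plasmid matches imported cargo, and the natural gene arrangement matches the forgiving native carrier level. My single mutant should be almost stable already, so I could miss a real rescue or credit a useless substitution.

I mustn't borrow the depletion trick, though. The reason for mini-F's tolerance is unknown, and with separately supplied proteins, near-native levels stabilize less well and blunt mutant effects.

What is known is that genes beside their centromere mask defects, constitutive promoter or not. I'll therefore also put each whole operon on pSC101 under a lac promoter, using a repressor-free host in minimal glycerol. The test plasmid will keep sopC but no partition or killing genes. After checking wild type for full stabilization and empty vector for the ceiling, I'll measure loss while selecting only for pSC101. The single mutant should be lost a few hundred times faster than wild type, and I'll score repair by how far the double mutant closes that gap.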